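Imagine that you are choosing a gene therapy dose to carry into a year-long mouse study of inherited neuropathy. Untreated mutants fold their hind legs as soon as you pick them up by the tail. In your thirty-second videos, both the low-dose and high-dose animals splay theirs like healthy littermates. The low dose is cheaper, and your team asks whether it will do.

You cannot choose yet, because partial rescue may leave mild disease. A mildly affected mouse can start out splayed and close over several minutes, long after your video ends. Most healthy mice remain open. So, with welfare approval and a stopping rule for distress, film six minutes of suspension without a break. Measure the hindlimb angle, blinded, at 1–2 and 4–5 minutes, and compare each dose with wild types primarily on the later angle. Those times come from just one model, so plot your own time course, and confirm rescue with nerve conduction.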